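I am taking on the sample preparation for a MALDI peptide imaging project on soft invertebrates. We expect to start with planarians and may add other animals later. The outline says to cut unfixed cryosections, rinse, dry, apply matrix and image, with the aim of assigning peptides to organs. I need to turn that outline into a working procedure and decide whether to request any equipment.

The word that needs most attention is "dry." I would normally use nitrogen or a desiccator, but rinsed, unfixed planarian sections crack either way. Supercritical CO₂ drying minimizes that. Perhaps it works by avoiding the capillary forces of evaporation, or perhaps the longer stay in solvent simply stiffens the tissue. The benefit rests on how sections look, with no numbers behind it, and it applies to 20 μm gelatin-embedded Schmidtea mediterranea on silicon. I can't assume it for other animals, thicknesses or ITO slides.

If I can borrow a dryer, I will match that planarian preparation and do the following.

1. I will dip the sections in ice-cold 150 mM ammonium acetate for 10 s and go straight into 100% isopropanol for 30 s. That gets rid of interference at m/z 1500–1600.
2. I will cover them with 10 ml of 100% isopropanol in the chamber.
3. I will run in bone-dry liquid CO₂, slowly for 90 s and then at the regular rate for 30 s, and purge with it for 4 min.
4. I will keep conditions above 1200 psi and 31 °C for 4 min, ease down to 550 psi, vent completely and apply matrix.

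I don't know how much peptide this loses or moves, so a dim organ won't necessarily be poor in peptide.

Before requesting our own dryer, and for each new animal, I need a small check. I will rinse adjacent sections from a few specimens and dry them conventionally, half after a longer isopropanol soak, with photographs before and after. If either treatment preserves the organs and gives good peptide images, I will use it. If both crack, I will try the supercritical cycle, and commit to it only if there is less cracking with no sacrifice of signal or localization.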